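A cell biologist would naturally assume that disabling a factor that sorts proteins out of the Golgi will trap them there. Yet without the factor AP-1, cargo can leave at normal speed, apparently unsorted, through tubules that depend on microtubules. Any test that records only the end result can miss a real contributor when a substitute is available.

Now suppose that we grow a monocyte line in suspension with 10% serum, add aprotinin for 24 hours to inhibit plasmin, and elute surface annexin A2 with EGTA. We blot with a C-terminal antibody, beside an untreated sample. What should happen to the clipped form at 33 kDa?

You'd like to say that it vanishes. But read plasmin for AP-1, and clipping for Golgi exit, and ask whether serum supplies the tubules. If it does, the band will persist, and you'll underrate plasmin.

In endothelial cultures with serum, a chymotrypsin-like activity, probably serum-borne, can make most of that band. Plasmin's fragment is nearly the same size, so preserving the protein takes inhibitors of both. In monocytes this is only a suspicion, since plasmin may dominate there.

So strip the cells with EGTA, and let them recover with 30 µM fresh chymostatin, 0.66 µM α2-antiplasmin, both or neither. If both enzymes contribute, only the pair should leave nearly everything at 36 kDa.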